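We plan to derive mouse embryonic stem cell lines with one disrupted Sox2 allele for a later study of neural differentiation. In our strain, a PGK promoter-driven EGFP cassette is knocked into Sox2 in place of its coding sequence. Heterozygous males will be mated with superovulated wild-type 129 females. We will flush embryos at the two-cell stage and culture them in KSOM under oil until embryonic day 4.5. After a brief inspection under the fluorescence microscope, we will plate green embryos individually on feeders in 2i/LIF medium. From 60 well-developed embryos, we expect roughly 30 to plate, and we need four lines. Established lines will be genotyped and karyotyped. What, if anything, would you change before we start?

With heterozygous fathers and wild-type mothers, about half the embryos should inherit the cassette, and none can be homozygous for the disruption. Thirty carriers from 60 is therefore a sensible expectation, with ordinary chance putting most outcomes between about 22 and 38.

The main question is whether green will identify those carriers. The mothers contribute no EGFP to the eggs, so maternal carryover cannot make wild-type embryos glow. The paternal allele needs embryonic transcription, but that begins in earnest at the two-cell stage, leaving around three days for protein to accumulate. Although the native Pgk1 gene is X-linked, this promoter sits on an autosome, so paternal X inactivation is irrelevant. Sox2 is also active in the inner cell mass, which makes local silencing unlikely. A single copy may be modestly bright, but missing a few dim carriers would cost you little.

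Losing one Sox2 allele could in principle compromise derivation. However, heterozygous embryos evidently make a functional epiblast, since your males developed from them, and one copy should sustain self-renewal. A permissive 129 contribution, feeders and 2i/LIF all work in your favour. Any dosage effect on neural differentiation belongs to the later study.

Culture in KSOM to day 4.5 is reasonable, although hatching embryos will be stickier to handle, and a brief fluorescence inspection should do little harm. As for numbers, even if only a third of the plated embryos yielded lines and half of those failed your quality checks, you would expect five. I would anticipate doing better than that.

I would go ahead without changing the plan. The genotyping you have already scheduled will catch any embryo mistakenly scored as green, and karyotyping at early passage will exclude lines with obvious chromosome abnormalities. I am confident that this should deliver four suitable lines, with the brightness of the embryos being a minor uncertainty that does not justify delaying the start.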